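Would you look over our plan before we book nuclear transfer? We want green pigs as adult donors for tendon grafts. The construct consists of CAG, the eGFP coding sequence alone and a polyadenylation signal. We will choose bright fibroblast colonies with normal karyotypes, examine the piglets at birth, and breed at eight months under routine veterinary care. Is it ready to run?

Strong, body-wide expression in a long-lived animal makes me ask what is being produced. A protein that joins the cell's own machinery may, in excess, do damage too gradual for newborn checks to catch. CAG-driven H2B-eGFP is the relevant example: apparently normal piglets can develop severe neurodegeneration at three to five months, probably from surplus histone fusion. That reporter is better expressed from a heterozygous ACTB knock-in.

Your construct, however, encodes free eGFP. There is no histone attached to carry it into chromatin, and pigs tolerate CAG-driven free GFP. You have no reason on this account to accept a dimmer signal or add a waiting period.

Keep CAG, select your bright, karyotypically normal colonies, and book the transfer, with breeding and veterinary care as planned.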